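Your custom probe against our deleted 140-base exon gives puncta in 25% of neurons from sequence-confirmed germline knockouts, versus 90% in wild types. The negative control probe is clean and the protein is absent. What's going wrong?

The probe is most likely detecting residual mutant RNA, and your knockout is fine. Removing 140 coding bases shifts the reading frame, but transcription continues and nonsense-mediated decay is often incomplete. Standard RNAscope-style probes need roughly 300 to 1,000 bases of target, so a design ordered against that exon may extend into retained sequence. I can't see the design here, so request its exact coordinates and compare them with your deletion.

If they overlap retained exons, switch to a short-target assay such as BaseScope, with the probe entirely inside the deletion or across a junction unique to the wild type. RT-PCR from the flanking exons will quickly confirm surviving transcript, giving a product 140 bases shorter in knockouts.

If the probe lies wholly within the deletion, suspect cross-hybridization to a paralog or transcribed pseudogene, especially if the positive neurons cluster by cell type. The negative control probe doesn't test for that, so ask for a homology search and redesign.

Also compare dots per cell, since a one-dot cutoff can make trace signal look substantial. If knockouts have one or two dots and wild types have many, you can use the existing probe with a threshold set on knockout sections run alongside, and report both distributions.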